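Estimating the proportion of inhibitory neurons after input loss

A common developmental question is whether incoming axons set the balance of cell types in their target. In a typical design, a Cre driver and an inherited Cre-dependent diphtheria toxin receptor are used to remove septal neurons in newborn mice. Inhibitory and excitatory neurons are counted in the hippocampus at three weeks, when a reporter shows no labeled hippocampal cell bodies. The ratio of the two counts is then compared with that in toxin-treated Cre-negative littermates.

This ratio reflects input loss only if neither cell class was killed directly. A blank reporter at three weeks cannot establish that, since fluorescence may disappear from permanently recombined cells and scant receptor suffices for killing. Examine the reporter on the day of injection, accepting even weak hippocampal label as a warning. Follow with daily staining for dying cells, because a brief wave can arrive nearly a week later, and its timing must be measured for each line. If either class was labeled at injection, obtain the ratio from a septal lesion made without the driver.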